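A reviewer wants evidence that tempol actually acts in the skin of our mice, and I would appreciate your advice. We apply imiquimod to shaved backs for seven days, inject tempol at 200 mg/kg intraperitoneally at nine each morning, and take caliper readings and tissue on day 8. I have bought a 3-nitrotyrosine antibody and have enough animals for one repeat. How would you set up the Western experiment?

Give an extra injection on day 8 and collect the skin 30 minutes later. Your present schedule leaves a full day after dosing, by which time nitrotyrosine rebounds to diseased levels even when the dermatitis improves. You could end up sending the reviewer a negative blot from a working drug.

Take your caliper readings before that injection, and use separate mice for any readout that an acute dose might disturb. Dose vehicle controls the same way, match the time since the last cream, and space the injections so that you can snap-freeze every sample on time. If numbers allow, keep tempol and vehicle groups for a 24-hour collection to test persistence.

Extract in 2% SDS buffer containing protease inhibitors, load about 50 µg, and divide each whole-lane signal by GAPDH. Include healthy skin to establish that disease raises the signal, then compare tempol against vehicle within each collection time.

State the interval in your reply. The evidence for this timing is thin, so avoid calling it the peak effect unless you run a time course.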